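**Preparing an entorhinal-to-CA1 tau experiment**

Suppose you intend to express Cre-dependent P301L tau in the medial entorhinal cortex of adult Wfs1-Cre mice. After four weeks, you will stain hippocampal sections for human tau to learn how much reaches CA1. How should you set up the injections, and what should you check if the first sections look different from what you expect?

**Likely trouble:** Tau can reach the dentate gyrus even with this driver. Injecting at DV −3.7 mm produces dentate labeling and a weaker CA1 signal.

**Setup:** Use DV −3.3, at AP −4.85 and ML +3.45 mm from bregma, for strong CA1 labeling with little in the dentate. This applies to 700 nl of AAV2/6-Flex-P301L tau (about 3.3 × 10^11 genome copies/ml) in mice aged 24 to 32 weeks. Other conditions remain unconfirmed. Run a few mice at each depth with a reporter, then stain for HT7, Wfs1 and reelin at four weeks.

**If the dentate is labeled:** Identify the entorhinal source cells. For Wfs1-positive cells, look for an overly ventral placement and correct it to −3.3. For Wfs1-negative cells, investigate driver and vector specificity before further surgery.

**If the subiculum, cortex or thalamus is labeled:** This is normal.

**Before scaling up:** Probe for human MAPT mRNA in situ, since CA1 neurons also carry Cre and can express the vector. Proceed when the message is clear at the injection site, rare among tau-positive CA1 cells (around 5%), and the dentate is largely free of tau.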